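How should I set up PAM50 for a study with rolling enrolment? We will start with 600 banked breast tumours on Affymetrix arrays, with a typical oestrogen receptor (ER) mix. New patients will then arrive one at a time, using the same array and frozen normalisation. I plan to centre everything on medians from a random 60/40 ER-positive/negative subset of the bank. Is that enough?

Some patients would get a subtype decided by your random draw. On microarrays, changing even a large subset moves the reference and flips tumours nearly tied between centroids. Use your plan only to label the bank provisionally. Then calculate each subtype's gene means over all 600 tumours and average them with equal weights, skipping Normal-like if rare. Subtract this vector from the original log2 values and reclassify by highest Spearman correlation, which makes calls more repeatable. Report those calls, freeze the vector, and centre each incoming patient on it.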